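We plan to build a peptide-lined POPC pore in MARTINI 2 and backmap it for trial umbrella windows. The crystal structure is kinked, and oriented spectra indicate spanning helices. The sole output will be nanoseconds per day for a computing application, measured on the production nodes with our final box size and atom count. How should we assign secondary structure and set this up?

Timings often transfer badly between machines, but you are using the production nodes. Your plan also carries one starting conformation into short runs, which can look steady while remaining biased by their origin. A coarse-grained hinge can leave U-shaped peptides in the atomistic pore, raising its free energy by tens of kJ/mol. Reports are mixed, so anyone calculating those energies should start from a continuous helix, given such spectra, and check the shapes.

U shapes may well form in your trial, but they matter only if the answer depends on conformation. Throughput is set by atom count, hardware and run settings, which folding a peptide leaves unchanged. Just use the assignment generated from the crystal structure. Backmap, minimize and equilibrate briefly, then time a few windows with the umbrella restraint switched on, excluding start-up from the measurement.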